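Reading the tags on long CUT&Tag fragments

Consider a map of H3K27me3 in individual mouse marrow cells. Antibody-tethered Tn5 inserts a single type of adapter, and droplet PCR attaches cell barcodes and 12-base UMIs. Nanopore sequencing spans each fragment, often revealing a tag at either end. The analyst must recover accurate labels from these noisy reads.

Most doubly tagged reads in such libraries carry one UMI twice, probably because a strand's complementary adapters pair and its 3′ end copies its own tag. The chance expectation, 4^(−12), therefore does not apply, and these reads should be kept. Reverse-complement one tag and calculate the edit distance between the UMIs. Where it falls below a cutoff rarely passed by pairs shuffled within a cell, use the copies to correct each other. Retain the remaining reads without merging their UMIs. Roughly 80% may match, but that figure comes from one platform and needs checking locally.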